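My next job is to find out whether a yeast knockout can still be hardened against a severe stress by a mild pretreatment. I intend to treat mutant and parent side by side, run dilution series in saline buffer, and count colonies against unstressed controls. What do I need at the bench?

I need evidence that my cells survive the buffer. Lactate-grown Candida albicans tps1Δ loses viability in PBS, and mine might too. Unstressed controls cancel only proportionally equal losses. I will plate both strains, in every treatment, after 20 minutes in buffer or fresh medium. Buffer stays if counts are close and the mutant's shortfall never exceeds the parent's. Otherwise, I will try 1 M sorbitol.

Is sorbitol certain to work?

No, full recovery in it is unproven. It gets the same test, and I will judge the gene only with a diluent that passes.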